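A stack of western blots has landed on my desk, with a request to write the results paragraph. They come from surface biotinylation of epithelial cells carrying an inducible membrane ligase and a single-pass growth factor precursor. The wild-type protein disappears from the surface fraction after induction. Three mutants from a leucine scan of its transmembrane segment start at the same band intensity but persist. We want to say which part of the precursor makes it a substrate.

A quick paragraph would call those three residues essential, confusing what the ligase needs with what it cannot tolerate. An added leucine might disturb a helix that otherwise only has to be acceptable. Blots are as blind to that difference as cytometry is, however well the starting bands match.

I need another construct first. I will make the hydrophobic core entirely valine at its original length, leaving the boundary anchors, adjacent regions and cytoplasmic lysines intact. Then I will biotinylate induced and uninduced cells, including wild type and a resistant tail truncation, and compare the fraction of each surface band that disappears.

If the valine version barely reaches the surface, I have no answer. If it arrives normally and is cleared normally, the replaced side chains are dispensable, the leucines probably interfere, and I should examine the flanks. If it arrives and persists, a sequence requirement gains support, especially if another ligase can clear it. Meanwhile, my paragraph will state only that these three substitutions prevent downregulation.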